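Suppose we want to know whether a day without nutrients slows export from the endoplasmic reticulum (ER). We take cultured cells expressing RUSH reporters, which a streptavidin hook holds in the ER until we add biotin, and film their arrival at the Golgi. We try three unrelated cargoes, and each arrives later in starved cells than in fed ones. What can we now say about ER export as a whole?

All three cargoes wait for the same trigger. Our clock includes biotin uptake and unhooking, so if starvation slows either, all three will be late even with normal export. Indeed, after prolonged starvation, RUSH can stay delayed while other assays look normal. Whether release or cargo sorting explains that is unknown.

So change the mechanism. Alongside RUSH, use a fluorescent cargo fused to self-aggregating mutant FKBP, freed with 50 µM of the synthetic ligand SLF. Give each trigger in the cells' own medium, image every minute with a Golgi marker, and fit arrival half-times.

Then remove the trigger altogether. Knock a SNAP-tag into the native ERGIC-53 locus, image every few seconds, and compare how steeply new peripheral puncta first brighten. This protein recycles, so the slope is a proxy for export.

Run all three assays on fed cells and after 2 and 24 hours of starvation. The short starvation checks that each can detect slowing. Report starved-to-fed ratios with confidence intervals separately, and call the slowing general only if all three agree.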